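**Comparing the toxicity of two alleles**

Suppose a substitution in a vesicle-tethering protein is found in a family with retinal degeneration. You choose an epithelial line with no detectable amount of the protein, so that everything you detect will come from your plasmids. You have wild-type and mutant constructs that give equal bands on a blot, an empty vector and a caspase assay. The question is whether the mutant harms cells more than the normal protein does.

Measure the host's functional paralogs and, if one is abundant, test vector, wild type and mutant both with and without knocking it down. A resident paralog may make added wild type toxic, possibly through excess combined activity, so a direct comparison can miss a harmful mutant.

Divide each caspase signal by that of vector given the same siRNA. Look for wild-type toxicity that disappears on depletion while mutant toxicity remains, which supports a toxic gain of function. Evidence for this masking is narrow, so let these six conditions show whether it affects your protein.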